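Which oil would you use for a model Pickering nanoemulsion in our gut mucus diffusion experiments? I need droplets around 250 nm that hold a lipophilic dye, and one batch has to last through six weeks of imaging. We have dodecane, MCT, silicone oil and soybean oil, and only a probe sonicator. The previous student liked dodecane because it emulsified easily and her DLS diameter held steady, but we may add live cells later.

I'd use MCT. It is insoluble enough in water to resist Ostwald ripening, dissolves most lipophilic dyes and is generally well tolerated by cells. Dodecane ripens more readily, and a steady DLS diameter doesn't show that it held its size, since the average can stay nearly flat for weeks while the distribution broadens. It can also damage membranes, so adding cells could mean repeating your work. Soybean oil is the fallback, and better for mimicking dietary fat, though it oxidises and is harder to break up. Silicone oil dissolves most dyes poorly.

Start with 2 to 5% MCT and 1 to 3% particles, ideally 20 nm or smaller. Dissolve the dye in the oil, premix, then sonicate 10 mL on ice at about 40% amplitude in pulses, for five to ten minutes of active time. MCT is more viscous than dodecane, so expect it to take longer. If the size plateaus above 250 nm, raise the particle to oil ratio. A brief, gentle spin removes probe debris.

Nile red is convenient but can transfer into mucus lipids and cells, so I'd choose DiI or DiD. Prepare the batch aseptically, without azide, and refrigerate it in the dark.

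Before committing, check a pilot batch in your imaging medium, where salts can cause aggregation. Then check size, polydispersity and fluorescence weekly, including a look under the microscope, because DLS can miss large droplets that have creamed. Treat a clear rise in polydispersity as broadening, even if the diameter holds.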